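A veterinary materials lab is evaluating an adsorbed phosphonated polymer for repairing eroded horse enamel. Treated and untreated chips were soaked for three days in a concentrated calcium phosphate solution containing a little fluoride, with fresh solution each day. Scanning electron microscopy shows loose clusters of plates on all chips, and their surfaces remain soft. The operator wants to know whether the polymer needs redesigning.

Suspect the solution first. When supersaturation is high, mineral probably precipitates on its own and accumulates regardless of the coating. Daily changes and trace fluoride do not ensure ordered growth, so a working polymer can appear to fail.

1. Switch to a slower-depositing medium, such as artificial saliva, and record its composition.
2. Incubate some without chips for a day at 37 °C. Sediment or rising extinction at 405 nm suggests precipitation. Read often at first, because the signal can fall again. If it precipitates, reduce calcium, phosphate or pH and recheck.
3. Run fresh treated and untreated chips, plus unmodified polymer if available. The controls should gain little mineral.
4. Renew the medium daily and sample on days three and six. Continue longer if only treated chips show a thin ordered layer.
5. Look in cross-section for aligned crystals joined to the enamel, and confirm by nanoindentation that hardness has returned.

Consider redesign only after this test. The advice rests on laboratory work with one peptide family, so use the controls to check that it suits your material.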